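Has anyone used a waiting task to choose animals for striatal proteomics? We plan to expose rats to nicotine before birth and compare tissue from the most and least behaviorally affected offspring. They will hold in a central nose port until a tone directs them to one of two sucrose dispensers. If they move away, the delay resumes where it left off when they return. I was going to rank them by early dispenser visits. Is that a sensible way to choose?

Ranking on early visits is standard, but it treats a rat that keeps popping out and back as a perfect waiter. After heavy prenatal ethanol, rats in a water-rewarded task with a pausing timer do this more than controls, most clearly on long holds, while early reward visits show no clear rise. With nicotine and sucrose, that is a reason to check your own logs before choosing tissue.

Specify two main outcomes now. One is early visits per trial. The other is hold breaks per trial, meaning pre-tone exits followed by a return with no dispenser visit. Exclude correction trials and handle outliers alike for both. Then compare the standardized nicotine effects directly, taking litter into account. Breaks deserve to be called more sensitive only if they separate the groups clearly better, which two separate p-values cannot establish.

Avoid labeling frequent breakers "impulsive," as they may merely be restless. Build both rankings, sample the extremes of each across litters, and record which score qualified every rat.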